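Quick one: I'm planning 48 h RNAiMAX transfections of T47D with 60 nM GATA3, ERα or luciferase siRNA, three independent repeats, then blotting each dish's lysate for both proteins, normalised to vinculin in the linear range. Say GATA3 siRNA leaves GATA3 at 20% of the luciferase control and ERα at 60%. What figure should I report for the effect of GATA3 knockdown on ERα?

The obvious reading is that ERα falls to 60% of control, a 40% reduction, when GATA3 is knocked down by 80%.

A lysate does average over the dish, so that could mean every cell losing about 40% of its ERα, or some losing more while others escape transfection. If all the remaining GATA3 sat in an untransfected fifth of the cells, for example, the rest would have lost roughly 50% of their ERα. That would matter if you were claiming a response per cell or a threshold. You're reporting the effect on the culture, though, with both proteins measured in the same lysate, and the average is the same however the loss is distributed. There's no need to scale it up for incomplete knockdown.

The straightforward figure holds. Report that GATA3 siRNA reduced vinculin-normalised ERα protein by 40% relative to luciferase siRNA at 48 h, alongside the 80% reduction in GATA3, giving the mean and spread of your three repeats.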